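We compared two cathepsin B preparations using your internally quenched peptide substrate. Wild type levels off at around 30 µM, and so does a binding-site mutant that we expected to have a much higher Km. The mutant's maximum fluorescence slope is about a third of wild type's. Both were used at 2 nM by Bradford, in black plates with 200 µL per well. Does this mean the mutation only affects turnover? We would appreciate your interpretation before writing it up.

Not yet, because the shared plateau could come from the assay. Internally quenched peptides absorb some of the excitation and emission light, and at tens of micromolar in 200 µL this inner filter effect can flatten the curve. A mutant with a much higher Km could then appear to saturate alongside wild type, with its lower slope reflecting weaker binding. Limited peptide solubility could also give both enzymes the same ceiling.

The quickest test is to add a fixed amount of fluorescent product, around 0.5 µM, to each substrate concentration without enzyme. If the added signal falls as substrate rises, divide each slope by the fraction recovered and refit. Where the loss exceeds about 20%, repeat with a smaller volume to shorten the light path, or measure cleavage by HPLC. To check solubility, spin the highest concentrations and see whether the supernatant loses absorbance. Keep DMSO constant throughout.

The threefold difference needs its own check, since Bradford measures total protein and cathepsin B preparations can differ considerably in active fraction. Activate both identically with fresh DTT, then titrate with E-64, using enough enzyme for stoichiometric inactivation, say 100 nM for 30 minutes before diluting to assay. Including 0.01% Brij-35 helps prevent losses to plastic at 2 nM.

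I would also compare rates at low substrate, around 0.5 to 2 µM, confirming that they are proportional to concentration. Calibrated against a complete digest and divided by active enzyme and substrate concentrations, these give kcat/Km with little optical interference. You can report that even if saturation proves unreachable.

If the corrected curves still have the same Km and the mutant remains threefold slower per active site, you can say that the mutation lowers kcat without measurably changing Km for this substrate. That still falls short of showing unchanged binding, because a cysteine protease's Km also depends on its acylation and deacylation rates.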